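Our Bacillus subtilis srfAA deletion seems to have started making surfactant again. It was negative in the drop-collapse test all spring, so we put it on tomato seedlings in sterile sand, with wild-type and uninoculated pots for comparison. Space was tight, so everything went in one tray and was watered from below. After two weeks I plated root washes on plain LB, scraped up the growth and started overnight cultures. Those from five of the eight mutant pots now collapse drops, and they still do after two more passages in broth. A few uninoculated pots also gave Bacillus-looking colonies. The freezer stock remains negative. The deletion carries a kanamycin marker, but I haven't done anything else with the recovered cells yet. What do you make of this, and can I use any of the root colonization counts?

Most likely wild type spread through the shared water, as the colonies from uninoculated pots suggest. A true deletion won't revert, and a few producers in scraped growth can make a culture collapse drops.

1. Patch about 50 single colonies per pot onto LB with and without kanamycin (5 µg/mL), alongside both freezer stocks.
2. Test several for drop collapse and by deletion PCR. Sensitive producers with intact srfAA indicate wild type or a seedborne Bacillus. Restreak and retest any resistant producers, which are probably mixed.

Don't use the counts to compare strains, even from the three negative pots, because plain LB counted both and any invaders competed with the mutant. Repeat with surface-sterilized seed and individual saucers, plating with and without kanamycin.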